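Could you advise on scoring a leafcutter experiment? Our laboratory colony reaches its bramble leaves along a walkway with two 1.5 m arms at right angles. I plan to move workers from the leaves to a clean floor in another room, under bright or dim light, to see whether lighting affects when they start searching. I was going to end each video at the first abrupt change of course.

Leave the camera running through the second turn and beyond. Desert harvesters, Veromessor pergandei, moved from an L-shaped trail's food end turn early, roughly onto the next leg's bearing, and only later scatter. Your species and walkway differ, so treat this as something to check.

In each lighting group, measure headings from the first turning point, apply a Rayleigh test, and compare the mean's 95% confidence interval with the nestward arm's bearing. Don't dismiss a match because the first run was short. Call a match reorientation, and time probable search from scatter or doubling back towards release.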